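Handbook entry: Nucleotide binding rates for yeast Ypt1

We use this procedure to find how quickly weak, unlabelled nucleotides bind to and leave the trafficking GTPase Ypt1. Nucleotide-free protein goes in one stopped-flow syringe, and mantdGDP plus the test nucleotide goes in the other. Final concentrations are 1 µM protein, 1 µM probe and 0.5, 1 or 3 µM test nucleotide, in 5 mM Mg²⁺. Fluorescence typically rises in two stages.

1. Run a full-length shot without test nucleotide for every preparation. Protein that slowly leaves a non-binding state produces a late rise that would otherwise be mistaken for nucleotide release. Such a state is inferred for KRas and may not apply to Ypt1.

2. Fit that shot to one-step binding by numerical integration, and look for signal growing beyond the curve. Equal concentrations give a hyperbolic tail anyway, so fitting two exponentials proves nothing.

3. Write reversible binding reactions for both ligands. If step 2 revealed extra signal, add N ⇌ R (non-binding to competent), with forward rate ka and reverse rate kb. Omitting it should exaggerate the test nucleotide's on-rate.

4. When using this step, start a fraction ka/(ka + kb) as R, because the states equilibrate before mixing.

5. Hold the probe's off-rate at an independently known value, since these shots cannot determine very slow release.

6. Fit every shot with one parameter set, which must also reproduce the control. The control pins down conversion, while the concentration series defines the nucleotide's rates.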